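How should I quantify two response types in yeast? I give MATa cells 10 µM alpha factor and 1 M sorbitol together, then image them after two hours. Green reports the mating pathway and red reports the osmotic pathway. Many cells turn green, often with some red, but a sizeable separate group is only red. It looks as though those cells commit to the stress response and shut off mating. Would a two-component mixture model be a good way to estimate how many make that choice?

Best answer: Your red-only cells appeared in sorbitol plus pheromone, a combination that can kill about a third of a culture in two hours. Dead yeast stop making reporter and can give spurious red fluorescence. A mixture model would happily fit them as a second response type, so find out whether they are alive first.

I would repeat this with KCl. At 0.75 M with the same pheromone dose, expect to lose only around one cell in twenty, even though the osmotic shock is stronger.

1. Make up normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor. Add one volume to one volume of log-phase culture.
2. Run no treatment, pheromone alone, osmolyte alone and both together. Include your sorbitol version this time, since you need to explain that red group.
3. Stain samples with 0.01% methylene blue before treatment, at two hours and at the end. Score several hundred cells each, and divide the blue count by the total. If death with KCl is well above the level I mentioned, let the controls tell you which dose to reduce.
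4. Drop dead cells by a viability criterion that uses neither reporter, and state what fraction you dropped. Put a reporter-free strain through the same treatments. Any red it shows cannot be pathway output.
5. Keep sampling for about three hours. Osmotic stress delays the mating response, and a late cell can look switched off in a snapshot.

Survivors can activate both pathways. With a milder 0.5 M KCl shock, unbudded cells should respond late but fairly uniformly. If you keep sorbitol as a non-ionic control, expect broadly similar signaling among the living cells.

Nobody has settled whether sorbitol promotes this death or KCl protects against it, and the rough figures come from one strain background. Trust your own counts, and repeat them if you change strain, dose, salt or order of addition.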